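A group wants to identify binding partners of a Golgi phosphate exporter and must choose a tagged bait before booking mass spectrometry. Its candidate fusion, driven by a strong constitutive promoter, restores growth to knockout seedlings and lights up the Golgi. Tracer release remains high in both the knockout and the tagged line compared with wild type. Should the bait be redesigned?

Write release roughly as E = B + S + P, for background, secretion and direct surface export. Deletion apparently traps phosphate in the lumen, raising S. Overexpressing active protein lowers S but probably adds P through faint plasma membrane spillover. High E therefore fits either dead or working bait.

Native expression should make P negligible, separating the two. Assay at least two transcript-checked, native-promoter lines beside wild type and knockout, taking E as medium counts over medium plus tissue counts. Keep the bait if E normalizes, and study overexpression separately as gain of function.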